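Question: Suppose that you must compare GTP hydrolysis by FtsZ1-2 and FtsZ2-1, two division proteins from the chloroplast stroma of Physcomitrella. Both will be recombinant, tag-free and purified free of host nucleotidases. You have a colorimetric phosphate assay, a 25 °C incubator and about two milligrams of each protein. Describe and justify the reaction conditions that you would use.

Model answer: Contaminating enzymes are the usual concern in a phosphate assay, but the stated purity rules them out. The harder matter is that a solution must be chosen for proteins removed from their surroundings, and the handiest guides, their home compartment and their better-known relatives, are both indirect. Neither establishes what an isolated protein tolerates. If some of it aggregates, activity is still divided by the full amount added, so turnover can appear falsely low.

Here those guides suggest a stromal mimic or an Arabidopsis FtsZ buffer. In either, an unknown share of each isoform could be out of solution, and the one that aggregated more might be wrongly ranked as the slower enzyme.

It is an empirical fact, so far unexplained, that both moss proteins aggregate at neutral pH and at higher salt. I would therefore purify them under alkaline conditions, beginning with glycine at pH 9.5, and run the reactions in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, where they assemble in response to GTP. Sodium is inhibitory, so I would adjust the pH with KOH. After confirming that each protein stays in the supernatant when spun without GTP, I would combine 7.5 µM protein with 1 mM GTP and sample over time against a protein-free blank. I would expect roughly 0.2–0.4 GTP per protein per minute, and report the values as rates at pH 10, which may differ from those in chloroplasts.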